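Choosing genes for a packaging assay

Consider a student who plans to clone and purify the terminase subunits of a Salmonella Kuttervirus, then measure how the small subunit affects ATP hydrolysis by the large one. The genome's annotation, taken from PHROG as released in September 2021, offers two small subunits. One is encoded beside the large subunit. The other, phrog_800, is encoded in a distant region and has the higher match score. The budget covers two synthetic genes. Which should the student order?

Order the adjacent small and large subunit genes, after checking the distant candidate's structural hits and neighbors. A phage normally encodes one small terminase, and in Kuttervirus the phrog_800 label is probably wrong. Choosing by score is no protection, because a protein can be an excellent member of a badly named family. The student could spend weeks purifying an enzyme that has no part in packaging.

Begin by building a profile for each protein with HHblits against UniRef30. Compare these with PHROG in HH-suite. Workable starting thresholds for the best hit are a probability of 80% or more and an E-value of 1e-4 or less, with anything weaker recorded as unknown.

Next, compare all the profiles with pdb70, taking the first hit whose probability exceeds 80% and whose E-value is under 1e-3. Named proteins must be included. The habit of consulting structures only for unknown proteins is what leaves a misleading name unexamined. Look at each candidate's alignment by hand, since a match to one small domain does not identify the whole protein.

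Then read the surrounding genes, starting with the candidate away from the large subunit. The phrog_800 profile matches deoxynucleoside kinases of known structure, and the genes to look for after it are a predicted thymidylate synthase, deoxynucleoside monophosphate kinase and nucleoside triphosphate pyrophosphohydrolase.

Finally, weigh the two kinds of evidence together. When a broad match and the neighbors indicate the same alternative function, and another gene fills the original role, assign the alternative as putative. When they support the label, retain it. When they disagree, the match is confined to a small domain, or checking is impossible, report the function as uncertain.

On finding the kinase match and those neighbors, the student should record phrog_800 as "putative deoxynucleoside kinase", along with its original label, the release and the evidence. The two synthetic genes should be the neighboring terminase pair.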